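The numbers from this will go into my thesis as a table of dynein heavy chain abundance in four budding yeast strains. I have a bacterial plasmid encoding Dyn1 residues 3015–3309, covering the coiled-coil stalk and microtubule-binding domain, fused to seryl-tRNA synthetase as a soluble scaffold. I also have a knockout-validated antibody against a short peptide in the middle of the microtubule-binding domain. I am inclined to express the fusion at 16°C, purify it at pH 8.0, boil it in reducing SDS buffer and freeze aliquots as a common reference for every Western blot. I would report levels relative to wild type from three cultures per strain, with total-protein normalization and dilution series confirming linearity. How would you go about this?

Each table entry will be a Dyn1 band intensity, divided by total protein in its lane and then by the corresponding wild-type value. The fusion only connects one blot to another, so it needs to give a reproducible signal within the linear range.

The first question is whether the antibody will see the fusion consistently. A dynein stalk held on a synthetase scaffold can adopt different coiled-coil registers, altering its microtubule affinity, and purification conditions could affect its folding. That would matter in a binding experiment. Here, boiling in reducing SDS removes those conformational differences, and the antibody recognises a short peptide well inside the cloned region, away from the junctions. Expression at 16°C and purification at pH 8.0 should therefore have no bearing on recognition.

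Size is the next consideration. The fusion is roughly 80 to 85 kDa, whereas Dyn1 is about 470 kDa and transfers less efficiently. This would bias an absolute estimate of molecules per cell. In a ratio to wild type run under the same conditions, though, both the reference signal and the typical transfer efficiency of the heavy chain cancel. Remaining transfer variation adds scatter, which the independent cultures will reflect. Three cultures will resolve large differences better than subtle ones, as is normal for Western blots.

Finally, the reference could drift or the bands could mislead through saturation or cross-reaction. Frozen, denatured aliquots from one batch leave little opportunity for drift. The dilution series address saturation, knockout validation establishes the identity of the yeast band, and total-protein normalization avoids relying on a housekeeping protein that might differ among strains.

None of these concerns is likely to compromise a table of relative abundance, and confidence in the design is high. Prepare and freeze the fusion as described, run it on every blot, and report the four strains relative to wild type from the three cultures each, just as proposed.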